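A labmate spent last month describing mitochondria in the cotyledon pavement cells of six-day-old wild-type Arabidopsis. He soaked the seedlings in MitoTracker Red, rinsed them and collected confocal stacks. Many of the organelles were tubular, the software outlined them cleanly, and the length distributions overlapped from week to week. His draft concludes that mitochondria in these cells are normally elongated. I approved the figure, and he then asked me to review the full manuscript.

I was wrong to approve it on the strength of its reproducibility. In Arabidopsis, MitoTracker Red can yield larger, more elongated profiles than genetically encoded labels. Every week's seedlings received the dye, so the overlapping distributions cannot show that the tubules are native.

The essential revision is to measure pavement cells in an unstained line with a stable fluorescent matrix marker, at the same age and under the same light. If tubules still predominate, he should confirm them with an outer membrane marker.

The evidence on this artifact is narrow, and we cannot guess how much it affects his protocol. To find out, he can stain half of a batch of reporter seedlings and give the rest identical handling with solvent alone. Using the reporter channel for both, he should average the seedling medians and compute 100 × (stained / mock − 1), with a confidence interval across seedlings.

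Until then, the claim of normal elongation should come out. The legend should say that these are stained mitochondria, whose lengths may exceed those in untreated cells.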